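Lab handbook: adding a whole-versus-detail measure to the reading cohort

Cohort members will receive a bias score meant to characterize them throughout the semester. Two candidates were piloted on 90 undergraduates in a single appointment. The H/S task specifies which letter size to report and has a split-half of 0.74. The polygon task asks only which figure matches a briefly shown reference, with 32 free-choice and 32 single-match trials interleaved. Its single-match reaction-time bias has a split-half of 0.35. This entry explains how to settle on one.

1. Favor polygons on the basis of design. Directed tasks such as H/S typically retest at 0.3-0.4, whereas undirected matching may achieve 0.6-0.7. Picking the larger split-half ignores this difference in stability.
2. Do not reject polygons over the 0.35. Each half leaves no more than eight trials per median, and even the corrected estimate has a wide interval.
3. Book a repeat appointment seven days later. The case for matching reaction times is still preliminary, and our stimuli may behave differently.
4. Inspect H/S accuracy in every level-by-congruence cell. Anything below 0.6 may mean that someone answered the wrong level.
5. Compute median correct local minus global reaction time at each appointment, then bootstrap participants for split-half and retest correlations. The intervals show how firm the ranking is.
6. Calculate stability as retest/√(R₁ × R₂), where R = 2h/(1+h) and h is that appointment's split-half. This separates real change from trial noise.
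7. Add trials if retest reaches or exceeds a low split-half. Length helps a noisy trait score, but it cannot rescue a bias that changes between appointments.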